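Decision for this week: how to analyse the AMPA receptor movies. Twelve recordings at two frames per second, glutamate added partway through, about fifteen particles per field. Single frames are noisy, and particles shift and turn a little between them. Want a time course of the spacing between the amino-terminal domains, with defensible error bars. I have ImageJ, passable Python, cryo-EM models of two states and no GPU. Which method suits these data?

I'd track each particle and fit two Gaussians to its amino-terminal domain dimers in every frame. Their separation is unaffected by shifts and in-plane rotation, and the fitting runs on a laptop.

1. Level the frames with particles masked, then track them with TrackMate in ImageJ.

2. Fit unsmoothed crops using SciPy's least_squares, with a shared width and a background term. Fix rejection criteria beforehand, and report the unresolved fraction over time, since dropping merged lobes biases spacing upwards.

3. If fits are unstable, align and average each recording's particles at each time point, without imposing symmetry, and fit that average. This keeps your time resolution but hides differences between particles. To follow individuals, align and average three to five frames, accepting 1.5 to 2.5 seconds of time resolution. Never average across the glutamate addition.

4. Set addition as time zero, exclude disturbed frames, and subtract each particle's (or average's) baseline spacing.

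5. Average within each recording, then across recordings, with 95% t intervals (the mean plus or minus 2.2 standard errors for twelve). Particles share a tip, so recordings are your replicates, provided they're independent.

6. Simulate AFM images from both cryo-EM models with BioAFMviewer, add realistic noise, and run the same fit to measure bias and the smallest resolvable spacing.

Do the simulation first. If the lobes can't be separated, classify short averages against the two simulated templates and report state occupancy instead. A mock addition time within the baseline makes a useful check for false responses.

Tolerate the slight movement in future recordings too, since pinning receptors down with polylysine may slow or weaken their response.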